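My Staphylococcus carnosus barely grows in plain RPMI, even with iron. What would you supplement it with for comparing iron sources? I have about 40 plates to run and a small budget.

I'd add 1% (w/v) casamino acids, which is cheap and a standard RPMI supplement for staphylococcal iron work. Since iron doesn't rescue growth, the likely limit is amino acid supply. Avoid yeast extract and tryptic soy broth in the assay, as they bring in too much iron.

Make a 10% stock, stir it with about 5 g of Chelex 100 per 100 mL for a few hours, check the pH and filter sterilise into plastic. Chelex removes other metals too, so supplement the finished medium with about 100 µM magnesium, 100 µM calcium and 1 to 5 µM each of manganese and zinc. Without a CO2 incubator, use bicarbonate-free RPMI with 25 mM HEPES at pH 7.2, because alkaline drift could itself be holding growth back. Shake well at 37 °C.

Casamino acids can also contain catechol-like iron carriers that Chelex may leave behind. These can feed staphylococci through their catechol transporter and hide a test source's benefit, though this may not apply to your strain or lot.

Run one pilot plate with 0, 0.5 and 1% casamino acids, each with and without 20 µM fresh ferrous sulfate. Preculture without added iron, wash twice and start at OD 0.02 to 0.05. Choose the lowest concentration giving a large gap between iron and no iron. If the no-iron wells grow too well, titrate dipyridyl from 50 to 400 µM until growth stalls but a known usable source still rescues it. EDDHA at a few micromolar is better for comparing ferric siderophores, but costs more. If the background persists, pilot purified amino acids instead.

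If growth stays poor even with iron, raise the glucose to 0.5% and try 0.5% Chelex-treated tryptone, which supplies peptides. Failing that, use Chelex-treated tryptic soy broth with the other metals restored, accepting a less defined background.

Assuming 96-well plates at 200 µL per well, 40 plates need about 800 mL, so a litre of medium and 10 g of casamino acids will cover the pilot too. Prepare one batch from one lot, since residual iron and carriers can vary, and put no-iron and ferrous sulfate controls on every plate. Compare sources at equal iron concentrations, but keep any hemin to about 0.5 to 2 µM, as it becomes toxic at higher levels.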